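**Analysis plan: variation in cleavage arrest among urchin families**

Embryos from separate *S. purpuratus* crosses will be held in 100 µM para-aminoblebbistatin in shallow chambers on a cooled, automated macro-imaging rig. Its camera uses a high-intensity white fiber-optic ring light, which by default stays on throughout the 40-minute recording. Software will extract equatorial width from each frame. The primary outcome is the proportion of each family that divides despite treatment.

The primary outcome will come from chambers kept dark and fixed under dim light. Although the inhibitor is termed photostable, 5–7 minutes of intense white illumination can release arrested embryos without washout, so default recordings could mistake prompt furrowing and division for family resistance. Brightly lit recordings will be analyzed separately as possible recovery. Live checks will use brief, dim transmitted light on samples that are then discarded. Because the light threshold is unknown, we will first test several exposure lengths on this rig against dark siblings at the same measured temperature.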